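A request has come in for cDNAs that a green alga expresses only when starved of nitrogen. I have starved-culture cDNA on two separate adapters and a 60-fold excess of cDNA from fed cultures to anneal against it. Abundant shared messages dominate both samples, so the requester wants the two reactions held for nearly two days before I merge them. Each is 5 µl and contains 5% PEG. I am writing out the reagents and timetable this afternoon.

Concentrated PEG has to go on my reagent list. After two days, reassociation will have almost halted, just when I need leftover strands from the two tubes to pair into amplifiable, dual-adapter molecules. Staying at 5% could leave me with nothing to clone.

At the merge I will skip denaturation, add one volume of 55% PEG to four volumes of sample to reach 15%, and hybridize for another day. If I cannot get the stock, I will shorten the first stage to around 8 hours and warn the requester to expect more shared clones.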